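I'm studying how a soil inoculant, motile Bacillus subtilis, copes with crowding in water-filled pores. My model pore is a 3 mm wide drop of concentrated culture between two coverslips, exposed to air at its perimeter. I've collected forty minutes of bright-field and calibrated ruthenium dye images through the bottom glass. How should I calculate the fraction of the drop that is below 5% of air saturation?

Start with bright-field, because thresholding fluorescence alone could miss your most depleted region. If oxygen-starved cells stop and settle, they shade the dye, making the centre seem aerated. Well-mixed standards won't reliably correct that.

Outline any dense core afresh in each frame, confirm close up that its cells aren't swimming, and count it as inferred anoxic. Convert intensity only outside it. Add the core area to the shell area below 5%, then divide by the drop's area. Check that shell oxygen approaches zero at the core, since cells can also settle for unrelated reasons.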